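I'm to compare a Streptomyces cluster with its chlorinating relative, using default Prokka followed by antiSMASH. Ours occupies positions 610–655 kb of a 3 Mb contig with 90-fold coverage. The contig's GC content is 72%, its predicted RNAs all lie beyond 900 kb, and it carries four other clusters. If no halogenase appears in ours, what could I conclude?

The cluster can't simply be running off the assembly, with hundreds of kilobases on either side.

I would, though, be inferring absence from a list that software has already pruned, and automatic pruning can remove real entries with odd properties. Prokka deletes coding sequences overlapping a predicted RNA on either strand, so antiSMASH can miss a conserved gene unless it starts from bare DNA.

That requires an RNA prediction touching the gene. The nearest here is over 200 kb away, so the rule can have removed nothing from this cluster.

I could therefore read the result in the ordinary way, as evidence that this cluster lacks an intact counterpart of the halogenase. I'll use the Prokka file and keep its locus tags.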